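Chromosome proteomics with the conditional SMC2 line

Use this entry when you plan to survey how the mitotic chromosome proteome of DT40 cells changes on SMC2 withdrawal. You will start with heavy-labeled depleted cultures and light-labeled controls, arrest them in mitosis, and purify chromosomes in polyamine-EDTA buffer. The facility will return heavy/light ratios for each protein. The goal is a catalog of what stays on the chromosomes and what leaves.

For this line, keep the cultures apart until the chromosomes are purified, and mix by DNA. Mixing equal cell numbers beforehand gives an apparent loss of almost half the core histones, although the recovered chromosomes keep their histone content per DNA and their nucleosome spacing. The cause has not been settled.

1. Read the unnormalized histone ratios of any sample that was mixed as cells. The evidence behind this entry is limited, and this check shows what your own material does. If the histones fall together, repeat the comparison as below, because rescaling to H4 alone does not give usable results.
2. Set the depletion time so that at least 80% of cells are mitotic. This avoids contaminating nuclei and is worth the cost of incomplete depletion.
3. Purify heavy and light chromosomes separately under identical conditions, so that each yield can be measured. Pooling three preparations per label works.
4. Measure each pool with PicoGreen and combine equal amounts of DNA. This is the essential step, since it matches the chromosome material actually recovered. Process the mixture together from here onward.
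5. Confirm that the core histones are comparable, because H4 must pass this test to serve as a reference. If they differ, recheck the DNA assay and consider a real change. Matching micrococcal nuclease ladders weigh against histone loss, but they measure spacing and not amount.
6. Divide each protein's heavy/light ratio by the ratio for H4. This expresses its change relative to chromatin.
7. Review the overall pattern, which should show selective losses. Most condensin subunits drop by more than three quarters, KIF4A and some kinetochore proteins decline, and topoisomerase II holds steady.
8. Compare independent pools, because separate purifications do not share their handling errors. Enter a small change in the catalog only if it appears again.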